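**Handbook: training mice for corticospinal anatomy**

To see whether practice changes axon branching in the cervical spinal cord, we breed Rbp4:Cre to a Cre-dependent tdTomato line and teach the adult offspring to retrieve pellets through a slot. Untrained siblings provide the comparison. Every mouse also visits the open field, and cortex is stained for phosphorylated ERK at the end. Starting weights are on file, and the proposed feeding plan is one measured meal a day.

The proposed plan is suitable. Rationing becomes dangerous when Rbp4:Cre switches on inherited active MEK1, because the driver also acts in liver and those mice develop enlarged livers. Other growth-regulating alleles deserve a liver check. This cross activates only tdTomato, an inert label, and staining for ERK afterward changes nothing in the living animal.

1. **Record the open field before changing the diet.** Hunger affects exploration. Distance can be read in the normal way.
2. **Provide the approved daily meal.** Maintain at least 90% of starting weight, which motivates healthy mice adequately.
3. **Ration the untrained siblings equally.** Give them matching pellets and chamber time, so that practice is the only planned difference.
4. **Log weight and condition each day.** Increase food for animals nearing the limit and report illness, as for any strain.
5. **Habituate, shape and train on the regular timetable.** Track the fraction of reaches that succeed to confirm that learning occurred.
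6. **Count branches on coded slides.** Normalize to the number of labeled axons, since labeling varies between mice.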